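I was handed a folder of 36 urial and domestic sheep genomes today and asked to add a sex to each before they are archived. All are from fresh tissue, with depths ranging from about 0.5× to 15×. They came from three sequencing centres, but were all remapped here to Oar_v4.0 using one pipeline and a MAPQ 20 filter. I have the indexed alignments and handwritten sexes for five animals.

Two X copies against one should show up in read depth, so the measurement is easy. What I need to think about is where to draw the lines.

My instinct is to expect 1.0 and 0.5 and borrow the human limits, above 0.80 for females and below 0.60 for males. But on Oar_v4.0 both sexes run low, with females around 0.74 and males around 0.42. I would end up with a list of rams and a tight bunch of unassigned animals that were really ewes. I might then blame the shallow libraries, although the shift affects deep ones too. Incomplete assembly is the suspected reason, though that isn't established.

So I will let these animals show me where the sexes lie.

First, I'll count filtered reads on each chromosome and divide by its length. Dividing the X value by each autosomal value gives me 26 ratios per sheep. Rx is their mean, and SE is their standard deviation over √26.

Second, I'll plot all 36 values before calling anything. I need to see two distinct modes. If I see just one, I'll need controls of known sex, since k-means would happily cut a group of ewes in half.

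Third, I'll run k-means with k = 2 and check that the higher centre is about double the lower. That higher group is XX, even well short of 1.0.

Fourth, I'll place one cutoff beneath the females and another above the males, leaving space between. My opening choice is XX when Rx − 1.96 × SE exceeds 0.65, and XY when Rx + 1.96 × SE is under 0.50. Everything else stays undetermined.

Finally, I'll compare the calls with the five handwritten sexes, because those cutoffs are working values without independent confirmation. I'll look into mixtures or unusual karyotypes for animals outside both clusters. The archive note will state the assembly and filter, so that anyone remapping knows to recalibrate.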